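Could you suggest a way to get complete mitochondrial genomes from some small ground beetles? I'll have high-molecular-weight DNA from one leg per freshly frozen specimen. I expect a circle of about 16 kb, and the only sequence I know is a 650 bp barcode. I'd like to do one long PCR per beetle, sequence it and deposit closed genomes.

Design two pairs within the barcode. Make one the standard outward pair. Make the other face inward, with non-overlapping unique sites and 5′ ends about 130 bp apart.

The outward product will lack any bases between its primers and will carry oligo sequence at their sites. The inward pair may close that hole. With PrimeSTAR GXL on 8–11 kb circles, such a pair produces its short amplicon together with a copy of the whole circle plus the overlap. This isn't established at 16 kb, so compare both pairs with that enzyme on dilutions of one beetle's DNA.

If neither produces a long band, check the DNA and try a longer extension. If only the outward pair does, use it and add a short PCR covering its gap and binding sites.

Variants that mismatch a primer may or may not be recovered, so confirm those positions independently for each specimen. If the inward pair shows a band around 16 kb above the small one, gel-purify it, sequence it, assemble de novo and merge the contigs into your closed genome.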